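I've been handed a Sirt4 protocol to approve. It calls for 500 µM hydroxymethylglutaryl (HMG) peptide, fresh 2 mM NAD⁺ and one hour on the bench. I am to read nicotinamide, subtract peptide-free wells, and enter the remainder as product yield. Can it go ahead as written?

Nothing here observes the product itself. I would be assigning an entire signal to one source, and any other source would inflate it. I remember that HIV's structural protein can rise in culture fluid while a drug suppresses particle release, probably because the assay also counts unassembled protein.

My extra source is NAD⁺ hydrolysis. HMG peptide stimulates it in Sirt4 while staying modified, so peptide-free wells can't subtract it. Even with this good substrate, only about 40% of nicotinamide means product, and my yields would be roughly 2.5-fold high.

That figure is provisional, so I'll add a calibration. I'll quench initial and final aliquots with equal volumes of 0.5% trifluoroacetic acid and measure conversion by HPLC against standards, alongside an acetyl control that should give 1:1. Product divided by net nicotinamide will be my multiplier for subsequent readings.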